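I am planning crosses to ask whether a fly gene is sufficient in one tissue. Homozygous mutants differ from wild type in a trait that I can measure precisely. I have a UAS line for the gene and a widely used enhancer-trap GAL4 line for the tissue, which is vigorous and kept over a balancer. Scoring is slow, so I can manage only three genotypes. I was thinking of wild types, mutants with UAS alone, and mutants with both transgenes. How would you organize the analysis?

Change your middle group to mutants with GAL4 alone. UAS-only animals cover leak, but using them as the baseline assumes that the driver is inert. An enhancer trap can disrupt a gene the tissue needs, and a loss that healthy flies tolerate may matter in your mutant. A driver that aggravates the trait conceals rescue, whereas one that eases it imitates rescue.

Look up the insertion site and whether homozygotes survive, since the balancer hints that they may not. Treat an insertion in a relevant gene as another mutation.

Then score wild types (W), homozygous mutants with one driver copy (D), and homozygous mutants with one driver copy plus one UAS copy (R). Keep the driver chromosome and any reporter identical in D and R. Report the mean difference D − R with its confidence interval, and divide it by D − W for the fraction rescued. A partial value might reflect only the reversal of harm done by the driver.

When time allows, add plain mutants to measure that harm and UAS-only mutants to exclude leak. Confirm with an independent driver whose expression pattern you have checked.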